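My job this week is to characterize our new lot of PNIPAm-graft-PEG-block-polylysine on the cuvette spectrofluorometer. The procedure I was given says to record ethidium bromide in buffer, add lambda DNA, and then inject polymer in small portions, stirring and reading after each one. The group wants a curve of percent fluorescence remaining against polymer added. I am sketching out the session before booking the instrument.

Above all, I must run the same injections into a second cuvette containing dye and buffer but no DNA. This kind of copolymer can take about 25% off ethidium's own fluorescence, so the baseline may sink as I titrate. A trace that returns to the initial dye reading could still include a sizeable contribution from accessible DNA.

I will keep volumes, waiting times, temperature and instrument settings identical, and account for dilution the same way in both runs. Every injection then gives me a sample value S and a blank value P at the same polymer concentration. With B for dye alone and D for DNA plus dye before any polymer, I will plot 100 × (S − P)/(D − B) and see whether it flattens.

Plotting 1 − P/B will show how much this lot really quenches, which I need because the 25% rests on little evidence. Polymer on DNA might not behave like polymer in my blank, so I will call the curve approximate dye accessibility and back it with a gel shift.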